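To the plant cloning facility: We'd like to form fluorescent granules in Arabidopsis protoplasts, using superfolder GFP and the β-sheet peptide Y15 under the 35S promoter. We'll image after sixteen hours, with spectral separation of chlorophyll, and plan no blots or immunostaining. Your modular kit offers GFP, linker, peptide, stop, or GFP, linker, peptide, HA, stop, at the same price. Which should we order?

Chloroplast fluorescence is the familiar difficulty in these cells, and your spectral separation should handle it. The choice turns on a less obvious point, which is that a seemingly spare part determines whether your active peptide lies inside the chain or at its tip. A short self-assembling sequence can be sensitive to that difference.

Without blots, HA looks dispensable. Yet in mammalian cells, this GFP assembles weakly with a bare C-terminal Y15, and about as well as an N-terminal fusion when HA follows. The finding is narrow and unexplained, so we can only suspect that it applies to plants. If it does, the shorter construct would give few granules, and you might wrongly blame the protoplasts.

Order the version ending in Y15, HA, stop. For the first transfection, we suggest adding the tail-free version, a custom Y15, linker, GFP fusion and untagged GFP. Compare equally bright cells, and check diffuse samples for reduced fluorescence anisotropy, which would suggest clusters too small to resolve. Please also specify superfolder GFP on the form, since its slight dimerization probably helps granules become visible, and mark HA as required so that nobody trims it off.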